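The sulfamoyl oxazolidinone method is meant to join two amino esters through a sulfamide. I read that its long heating with base can also scramble their stereocentres, probably by reversible proton removal, leaving several isomers where one was intended. My takeaway is that pushing a reaction to completion gives other susceptible groups time to react.

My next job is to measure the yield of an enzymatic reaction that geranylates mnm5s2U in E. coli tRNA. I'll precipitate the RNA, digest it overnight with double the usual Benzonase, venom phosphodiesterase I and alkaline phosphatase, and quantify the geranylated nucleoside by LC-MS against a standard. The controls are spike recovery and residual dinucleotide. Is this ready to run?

I too am forcing a step on a delicate molecule, and risk losing some to a form I didn't intend. My digest corresponds to the hot base, and any loss would make the geranylating enzyme look inefficient. The chemists can switch to a milder route, but simply easing my digestion would leave more dinucleotide.

So the plan isn't ready. Extensive digestion can release the geranylated residue partly as an unidentified product 154 Da heavier, while both my controls look excellent. I'll add m/z 594.2 ± 0.2 to the positive ions at 440.221 and 746.247, plus about 458.1 for the corresponding product of unreacted mnm5s2U. I'll vary enzyme dose and time to see whether the response-corrected total holds steady. If the extra forms are substantial and I can't calibrate them, I'll report a minimum yield.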